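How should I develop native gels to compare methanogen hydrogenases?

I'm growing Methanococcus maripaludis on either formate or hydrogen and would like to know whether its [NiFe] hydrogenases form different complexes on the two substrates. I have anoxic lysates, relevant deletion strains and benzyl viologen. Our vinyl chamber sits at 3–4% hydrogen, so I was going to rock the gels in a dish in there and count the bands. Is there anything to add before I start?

Add a gas-tight container and a supply of 100% H2, because your dish may show only some of the complexes. At room temperature, water holds about 0.8 mM hydrogen per atmosphere of that gas, which puts your chamber near 30 µM. The enzymes need hydrogen to reduce the dye, and it helps them recover from oxidation too. Different forms suffer to different degrees when it is scarce, so a major complex can be missing while its neighbours look fine. You could easily mistake that for a change in assembly.

1. Load equal amounts of each lysate, including the deletions, on two Blue Native gels, and run them cold without oxygen. Use 200–400 µg per lane for scarce enzymes, and less for abundant ones.
2. Before leaving the chamber, shut one gel in the container with anoxic buffer and 1 mM benzyl viologen. Include tetrazolium chloride if you want lasting bands.
3. Flush with pure hydrogen at a safely vented manifold, and keep the gel under it for the whole incubation.
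4. Take pictures periodically, with the lid closed, until the band count stops rising.
5. Develop the other gel in your dish with the same dye for the same time. Use it only to see which forms require high hydrogen.
6. Cut out each band that disappears in a deletion strain and send it for mass spectrometry.

Name the bands by apparent mass, then match them to subunit totals, allowing repeats. Treat the matches cautiously, since unrelated complexes comigrate, small subunits go undetected, and gels can break assemblies apart. If one culture lacks a band, analyse slices along both lanes and look for shifted subunits before claiming disassembly.

The support for this is qualitative and comes from one cyanobacterial enzyme, so step 5 is your test of whether it holds in a methanogen. Pure hydrogen also tells you only what can be active. Use pressures like those your cells experience to ask what works physiologically.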